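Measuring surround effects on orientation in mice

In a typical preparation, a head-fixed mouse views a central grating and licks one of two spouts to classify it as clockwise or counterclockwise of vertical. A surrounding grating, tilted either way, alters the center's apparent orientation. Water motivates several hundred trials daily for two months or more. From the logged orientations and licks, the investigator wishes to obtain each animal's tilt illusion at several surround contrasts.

The customary approach rewards easy orientations truthfully and ambiguous ones randomly, always or never. However, each surround pushes errors on the truthfully scored trials toward one side. A mouse earns more by learning a counteracting criterion, and the measured illusion dwindles even if perception is unchanged. The remedy is to score against a running estimate of perceived vertical.

1. Train without a surround until performance is stable and unbiased. Thereafter, intersperse these trials, since a lone curve confounds perception with spout preference.

2. Describe all surrounds c with one model:

   Pr(clockwise) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

   Orientation is x, Φ is the standard normal distribution function, λ is lapse probability, and S_c is sensory noise. Decision bias D applies everywhere. Perceptual shift P_c equals zero without a surround, and opposite tilts may have unequal effects.

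3. Choose Gaussian priors for P_c from earlier days, initially from other subjects. Give D a Gaussian centered on zero and S_c gamma priors. Flat priors leave rewards erratic for hundreds of trials.

4. Start daily boundaries at the prior means. When all conditions have been sampled, recompute the posterior after each response.

5. Deliver water for "clockwise" above the posterior mean of P_c and "counterclockwise" below. This is the essential step. Excluding D keeps spout preferences unprofitable. Center orientations on each boundary where feasible.

6. Between days, refit priors hierarchically, regressing P_c on contrast. Take widths from predictive uncertainty, including daily variation.

Direct evidence is slim and does not establish success in mice. Beforehand, verify recovery in simulated reward learners, including with priors two standard deviations off. During training, regress final daily estimates, minus a time-independent model's predictions, on session number. Shrinkage suggests compensation, although stability cannot prove accuracy. The procedure requires unbiased neutral perception, a common decision bias, and estimation faster than criterion learning. It cannot identify compensation acquired earlier.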